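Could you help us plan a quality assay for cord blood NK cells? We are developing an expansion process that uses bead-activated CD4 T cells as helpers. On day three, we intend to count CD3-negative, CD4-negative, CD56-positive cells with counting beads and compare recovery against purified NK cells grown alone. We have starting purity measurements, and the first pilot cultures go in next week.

Your NK cells will spend three days touching activated T cells. They can acquire CD3, sometimes in over a third of cells, and turn CD4-dim, so your gate could make good recovery look poor. In the pilot, label purified NK cells with CFSE before adding helpers. Count live CFSE-positive singlets in both arms, verifying CD56 without excluding CD3-positive or CD4-dim events. Check that proliferation hasn't merged them with unlabelled cells. The loss in cord blood cultures is uncertain, so record how many labelled cells your proposed gate misses for each unit.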